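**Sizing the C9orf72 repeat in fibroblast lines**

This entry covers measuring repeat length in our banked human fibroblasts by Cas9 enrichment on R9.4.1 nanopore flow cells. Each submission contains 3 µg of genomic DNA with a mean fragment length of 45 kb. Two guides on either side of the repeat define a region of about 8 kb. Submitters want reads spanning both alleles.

Dephosphorylation falls short when the input has a great many ends, as amplified cDNA does. The surviving 3′ hydroxyls appear to pick up adapters that then occupy pores, so such material needs blocking with terminal transferase and ddGTP.

These submissions are 45 kb genomic DNA. Picomoles of ends are approximately 3 × micrograms ÷ mean kilobases, which gives 3 × 3 ÷ 45 = 0.2 pmol. That is a thirtieth of the burden from the same mass of 1.5 kb cDNA. Use the standard preparation without blocking.

1. Handle the DNA with wide-bore tips and mix by flicking, because every break adds two background ends and may split a target.
2. Assemble Cas9 with guides whose PAM sides face the repeat. Cas9 tends to stay on the other side of each cut, so this orientation sends most reads into the region.
3. Treat the DNA with heat-labile phosphatase at 37 °C for 30 minutes. Removing the existing 5′ phosphates keeps most old ends from producing reads.
4. Heat at 80 °C for five minutes and cool. Any phosphatase left active would strip the new cuts as well.
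5. Add the Cas9 complexes and incubate at 37 °C for 15 minutes to expose phosphorylated ends beside the repeat.
6. Tail with Taq polymerase and dATP at 72 °C for five minutes, so that the ends match the adapter overhang.
7. Ligate adapters, then bead-purify with Long Fragment Buffer washes as the kit directs. This removes free adapter while retaining the long targets.
8. Load the library and review the first 30 minutes. Many empty pores are normal, since a single locus supplies few adapted molecules.
9. Confirm that reads begin at the guide sites. Size the repeat only from reads containing both flanks, because partial reads underestimate its length.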